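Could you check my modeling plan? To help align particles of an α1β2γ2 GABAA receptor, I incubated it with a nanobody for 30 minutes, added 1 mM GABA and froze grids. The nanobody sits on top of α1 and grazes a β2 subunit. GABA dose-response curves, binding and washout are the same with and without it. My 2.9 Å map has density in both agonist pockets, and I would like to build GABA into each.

Go ahead and build both.

Adding a binder before the agonist is a concern when the binder is a potentiator. By favoring the agonist-bound conformation, it may close loop C on a subunit it touches, even from a distance, and keep later agonist out. Your nanobody changes neither the response to GABA nor its binding or washout, so it is functionally silent. Its contact with β2 gives you no reason to expect a prematurely closed pocket, and you do not need new grids with the order reversed.

Use the normal procedure. Refine without symmetry, and view both pockets at one contour level to confirm that the ligand density and nearby side chains are clear. Fit each GABA into its own density, refine, and check the geometry and contacts. Then describe the structure as having GABA at both sites, as expected at this saturating concentration.

Put the mixing order and incubation times in your methods, along with the functional data that support using the nanobody as a neutral alignment aid.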